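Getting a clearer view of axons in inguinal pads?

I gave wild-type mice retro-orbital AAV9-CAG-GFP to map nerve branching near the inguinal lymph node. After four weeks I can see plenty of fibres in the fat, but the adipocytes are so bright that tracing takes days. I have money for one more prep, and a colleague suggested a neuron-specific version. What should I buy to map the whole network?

Best answer: Switch to AAV9-EF1α-GFP, and co-stain for tyrosine hydroxylase (TH) and CGRP to distinguish axons from other labelled cells. You should keep both fibre classes with less adipocyte glare. The usual neuronal choice, hSyn1, can drop both classes from your map when delivered systemically. That happens despite synapsin in most of these nerves, and anti-GFP won't fix it. For tighter targeting, use Cre with the ubiquitous promoter. Labs don't all agree on this, so test a small aliquot first and measure GFP coverage of each stained class.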